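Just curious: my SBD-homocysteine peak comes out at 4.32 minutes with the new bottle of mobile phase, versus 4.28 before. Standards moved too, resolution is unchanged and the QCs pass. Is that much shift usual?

Yes, that's entirely usual. A shift of 0.04 minutes is 2.4 seconds, or about 1%, and tiny differences in pH or organic content between bottles easily cause that much. With the standards moving too, resolution unchanged and QCs passing, there's nothing to fix.

Note the bottle change in the log and carry on. I'd only look further if retention kept creeping in one direction on the same bottle or began jumping between injections.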